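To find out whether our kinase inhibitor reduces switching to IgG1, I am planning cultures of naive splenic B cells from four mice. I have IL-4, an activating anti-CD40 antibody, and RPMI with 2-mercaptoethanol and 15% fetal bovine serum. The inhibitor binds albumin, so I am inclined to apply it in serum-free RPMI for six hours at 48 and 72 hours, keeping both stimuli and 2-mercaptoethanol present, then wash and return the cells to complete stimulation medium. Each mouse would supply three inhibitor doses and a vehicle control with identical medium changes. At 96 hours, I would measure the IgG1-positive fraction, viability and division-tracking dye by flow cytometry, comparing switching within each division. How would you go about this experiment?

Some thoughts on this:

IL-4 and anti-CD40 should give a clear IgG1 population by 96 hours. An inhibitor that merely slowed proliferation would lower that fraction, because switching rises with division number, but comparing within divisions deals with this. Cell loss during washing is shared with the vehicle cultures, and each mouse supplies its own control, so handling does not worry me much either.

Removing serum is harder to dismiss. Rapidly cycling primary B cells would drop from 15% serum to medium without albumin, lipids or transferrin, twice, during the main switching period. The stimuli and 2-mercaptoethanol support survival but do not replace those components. Would their brief absence matter for this particular readout? Switching to IgG1 is driven by IL-4 and CD40 signalling, and neither stimulus is withdrawn. The cells keep their glucose and amino acids, have two full days of activation beforehand, and return to serum for 18 hours after each pulse. I therefore have little reason to expect the IgG1 population to collapse. Any modest shift in baseline will also occur in the vehicle wells from the same mouse, while death or slowed cycling will show in measurements already planned.

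The pulses also serve a real purpose, because they expose the cells to the inhibitor without albumin taking up an unknown share. They fall while switching is under way, and three doses will help show whether it declines at concentrations that spare viability.

I would run the experiment as proposed, comparing the IgG1-positive fraction within each division against each mouse's vehicle control. I am fairly confident that this will give an interpretable answer about inhibition during those two windows.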